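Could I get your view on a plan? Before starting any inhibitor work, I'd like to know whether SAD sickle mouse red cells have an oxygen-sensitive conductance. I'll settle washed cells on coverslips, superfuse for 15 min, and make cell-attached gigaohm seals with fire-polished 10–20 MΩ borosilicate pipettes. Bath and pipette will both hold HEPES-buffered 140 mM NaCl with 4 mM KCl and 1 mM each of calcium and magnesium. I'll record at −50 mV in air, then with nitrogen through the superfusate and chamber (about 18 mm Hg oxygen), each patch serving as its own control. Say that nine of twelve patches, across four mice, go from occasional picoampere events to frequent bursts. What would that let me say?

Let's start with what else could turn a quiet patch into a busy one. Changing the superfusate can disturb a seal, and a sickling cell can change shape beneath the pipette. Could we be watching leak? At 50 mV, a picoampere corresponds to 20 pS, so small seal fluctuations are large enough to matter. But a failing seal usually gives a drifting baseline and ragged events of varying size, whereas channels step between repeatable levels and return to the same baseline. We already have occasional events in air for comparison. For leak to explain the result, most of nine gigaseals would have to fail in a way that imitates those events. That is unlikely if seal resistance holds, which we can check in the same recordings.

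We should also consider elapsed time, since nitrogen always comes second. Patches can become more active with age, but bursts that follow the oxygen fall after a steady baseline would be poorly explained by that. A few air-to-air switches would cover both time and flow. Failure to reverse on reoxygenation would not, by itself, negate the response.

So, with stable seals and discrete openings, we can say that deoxygenation to about 18 mm Hg increases channel-like activity in most SAD red cell patches, nine of twelve across four mice. We would report this as paired changes in NPo, and it is a sound basis for inhibitor work. It does not yet identify the permeant ion or channel, or show direct oxygen sensing or dependence on sickle haemoglobin.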